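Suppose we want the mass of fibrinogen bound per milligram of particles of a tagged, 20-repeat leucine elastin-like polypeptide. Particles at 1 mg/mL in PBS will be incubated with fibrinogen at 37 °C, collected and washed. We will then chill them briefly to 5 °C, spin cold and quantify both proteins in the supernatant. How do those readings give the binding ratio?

Let the particles contain fibrinogen mass F and polypeptide mass P, with fractions f and p reaching the supernatant. Then:

measured ratio = (F/P) × (f/p).

Complete dissolution makes both fractions one. Yet a tagged polypeptide of this kind can stay aggregated after heating and brief chilling, unlike its much longer relatives, so f and p may differ. Findings are inconsistent across labs, so assay your cold pellet too.

At this concentration, limiting warm time and bath sonicating on ice before spinning is a practical way to recover the polypeptide. Calculate F/P from each protein's total across pellet and supernatant.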